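Does a shared background really cancel out? I've been reading about *Vibrio fischeri*, where deleting a polysaccharide gene makes sticky cultures manageable. With that deletion in both compared strains, a regulator can seem to repress a promoter that it hardly affects otherwise. Nobody knows why.

In worms, a double dose of a light-activation transgene sometimes deforms the egg-laying neurons, also inexplicably. Matched controls may not compensate if a mutant is more vulnerable. I see no common mechanism, but both conveniences can interact with the thing under test.

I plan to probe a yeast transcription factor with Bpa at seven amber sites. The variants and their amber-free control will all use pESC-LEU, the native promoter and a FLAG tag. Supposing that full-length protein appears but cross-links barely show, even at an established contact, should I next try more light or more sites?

I too am counting on a common background being neutral, when it could affect test and control unequally. My vector corresponds to the deletion or transgene. The control needs no Bpa, so it could look healthy while every variant is handicapped, and I would discard good sites.

The specific candidate is a leucine tRNA gene, starting 463 nucleotides before LEU2's start codon in pESC-LEU, which reportedly lowers Bpa incorporation greatly. The mechanism is open. If it promotes amber misreading, even full-length protein might lack Bpa.

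So I'd try the backbone first, and it is cheapest to do that before making any mutants. I'll check that HpaI and SfoI cut nowhere else, delete the segment between them, and confirm the junction and growth without leucine. I'll screen any other LEU2 vector for the gene too. Then I'll test the established contact, looking for a band that requires both Bpa and light.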